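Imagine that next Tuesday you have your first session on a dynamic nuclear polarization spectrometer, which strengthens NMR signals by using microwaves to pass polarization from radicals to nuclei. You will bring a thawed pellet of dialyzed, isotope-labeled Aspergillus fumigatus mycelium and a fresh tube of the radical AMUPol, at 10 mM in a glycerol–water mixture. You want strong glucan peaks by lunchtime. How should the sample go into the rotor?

It should go in ground. Your instinct will be to stir and wait, but this fungus, once frozen and dialyzed, gets no enhancement that way, and stirring longer changes nothing. Grind it in the radical solution and the microwaves make its signals about thirty times stronger. Our best guess is that grinding gets the radical into the cell wall. So on Tuesday, put 50 microliters of your solution on 5 milligrams of mycelium, grind thoroughly for ten to fifteen minutes, and pack 3 milligrams, still well hydrated, into the rotor.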